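To measure how vigorously neutrophils respond, immunologists stimulate blood and record the light it emits. Horse blood peaks at nearly an hour, much later than is reported for pigs or deer, and nobody knows why. Stop at thirty minutes and you call a slow response weak.

Now consider growing dendritic cells, the immune system's sentinels, from mouse marrow. One kind of progenitor delivers within a week. Another looks barren then, yet peaks after the second week, probably because it passes through several intermediate stages.

In both, a timetable made for quick performers misjudges the slow ones.

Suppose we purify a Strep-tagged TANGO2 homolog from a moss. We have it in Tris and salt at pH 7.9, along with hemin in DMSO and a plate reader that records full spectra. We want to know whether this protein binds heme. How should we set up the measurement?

We have an unfamiliar performer and no timetable, so we will be tempted to borrow one. Our protein is the horse blood, and the customary scan within an hour is the shortened recording. It could make a real binder look inert.

Waiting is only part of the remedy, though, and the rest you couldn't guess from horses. With ferric hemin, a TANGO2 protein can take over four hours to show heme's Soret peak near 412 nm, while the reductant DTT brings it sooner and makes it larger. That knowledge rests mainly on one bacterial protein, so for moss we suspect and check. Mix 10 µM each of protein and hemin, with and without 5 mM fresh DTT, beside matching protein-only and hemin-only wells. Keep the plate dark, and scan for six hours before titrating or declaring no binding.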